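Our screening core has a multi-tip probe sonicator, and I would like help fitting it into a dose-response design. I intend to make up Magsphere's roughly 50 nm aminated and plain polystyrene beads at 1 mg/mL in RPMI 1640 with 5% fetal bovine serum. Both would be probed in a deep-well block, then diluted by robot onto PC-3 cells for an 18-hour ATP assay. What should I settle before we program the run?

Settle whether the probe belongs in the run. In that medium and at that concentration, a cup-horn sonicator clumps these aminated beads, although the plain ones stay mostly single. That finding doesn't tell us what a probe does, but if yours acts similarly, your curves would compare clumps with single beads.

Divide a fresh suspension of each type in two. Vortex one portion, probe the other, and measure both immediately by dynamic light scattering. Include bead-free medium given each treatment. You want one main peak near bead size and a polydispersity index, which describes the spread of sizes, around 0.2 or less. Keep the probe only where it improves dispersion. Confirm mostly single beads by electron microscopy.

The scientist asks, "How far can I trust vortexing, and what if it looks bad too?"

It leaves these aminated beads mostly single at first, but they aggregate over a day at 37°C. If both portions look poor, examine the stock, medium and concentration before dosing. Otherwise, program the gentlest successful treatment just before dosing, and measure sizes again at 18 hours.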